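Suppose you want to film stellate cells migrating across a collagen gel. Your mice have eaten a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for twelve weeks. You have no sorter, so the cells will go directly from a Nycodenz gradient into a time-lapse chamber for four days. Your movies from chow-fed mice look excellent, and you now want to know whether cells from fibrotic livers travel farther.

The technique that kept your chow movies clean can now give you chamber after chamber of bacteria. They probably reach the diseased liver from the gut while the mouse is alive, so filtering solutions cannot exclude them.

After the EGTA perfusion, therefore, every buffer gets 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. That means the enzymes, the washes and the gradient. Keep antibiotics in the chamber too, because some bacteria may survive. Their effects on long cultures are untested, so treat your chow cells identically.

The evidence for this source is limited. Try one diet mouse beside a chow mouse and a buffer-only well, and look daily. Growth in the diet preparation alone implicates the liver, which you can check by 16S qPCR.

Now, which cells do you track? Do not assume fibrosis has emptied them of droplets. Roughly a third may be enlarged, fragile, droplet-rich cells that glow green under 488 nm light. They appear to be stellate cells, but stain for desmin, CD45 and F4/80, or you could be timing macrophages.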